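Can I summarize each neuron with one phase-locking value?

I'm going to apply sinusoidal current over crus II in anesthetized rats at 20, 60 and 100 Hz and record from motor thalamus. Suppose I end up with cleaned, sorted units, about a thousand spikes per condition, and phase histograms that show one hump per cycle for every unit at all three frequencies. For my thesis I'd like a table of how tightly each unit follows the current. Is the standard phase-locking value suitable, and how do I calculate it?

Best answer: Yes, the standard phase-locking value (PLV) suits the data you describe.

The score runs into trouble when a neuron fires at two phases about half a cycle apart. Thalamic cells in anesthetized rats often do that under cerebellar stimulation, particularly at 80–125 Hz. Spikes from the two groups point in opposite directions on the phase circle, so their average shrinks even when the timing is precise. Your histograms have one hump in every condition, including 100 Hz, so there is no opposing group to cancel the first.

For each unit and frequency, convert the N spike times to phases θ of the stimulus, in radians, and calculate PLV = |mean(exp(iθ))|. In practice, you average the cosines, average the sines, square both averages, add them and take the square root. A value near 1 means tightly clustered spikes. The 99th-percentile chance level is about 2.1/√N, or roughly 0.07 for a thousand spikes.

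Put PLV and N in your table, and read a higher value as tighter locking.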